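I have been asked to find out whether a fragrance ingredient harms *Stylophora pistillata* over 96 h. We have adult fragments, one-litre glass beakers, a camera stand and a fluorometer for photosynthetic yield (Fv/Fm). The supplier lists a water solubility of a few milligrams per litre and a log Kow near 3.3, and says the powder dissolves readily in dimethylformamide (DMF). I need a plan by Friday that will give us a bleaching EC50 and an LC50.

My first instinct is to spike with DMF at the customary 100 µL/L and add a solvent control. But *Montipora digitata* can eject its mesenterial filaments, the digestive threads, below that dose within 96 h, while survival, tissue loss, bleaching and Fv/Fm reveal nothing at fifteen times that dose. My camera and fluorometer could pass a stressed control.

So I will leave DMF out. I will stir excess powder in seawater, in glass, for at least 48 h at test temperature, let it settle for an hour, and pipette off the central 80%. That is my top treatment, and a pilot will set the dilutions. I will renew at 48 h and analyse fresh and aged water, reporting mean measured concentrations if they fall outside 80–120% of nominal.

If I must use DMF, I will keep it equal across treatments at about 6 µL/L or less. That figure rests on one clone of another species and guarantees nothing, so I would compare filament ejection and deep polyp retraction in seawater and solvent controls under the stereomicroscope.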